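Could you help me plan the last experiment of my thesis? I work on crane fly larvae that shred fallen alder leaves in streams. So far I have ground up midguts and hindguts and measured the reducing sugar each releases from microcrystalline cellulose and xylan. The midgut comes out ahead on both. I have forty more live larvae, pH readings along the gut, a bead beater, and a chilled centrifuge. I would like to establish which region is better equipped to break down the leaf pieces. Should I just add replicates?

Use the remaining larvae to assay each region's contents separately from its wall. Leaf pieces cross the midgut inside the peritrophic membrane, where enzymes held by the epithelium probably cannot reach them. Your homogenates count those enzymes anyway. If most midgut activity is in the tissue and most hindgut activity is in the contents, your ranking could be backward, however many replicates you add.

1. Weigh the larvae, pairing them if material is scarce. Reserve several for intact segment controls.
2. Separate the midgut and each hindgut compartment. Give each its own dish with about 100 µL of cold buffer at its luminal pH.
3. Slit each lengthwise, including the peritrophic membrane, and rinse gently without scraping. Put the fluid and every leaf fragment in one tube and the wall in another. This step matters most.
4. Bead beat the tubes, spin at 20,000 × g for 10 minutes at 4°C, and save the supernatants.
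5. Wash the pellets with protease inhibitor solution, extract with mild lysis detergent for 10 minutes on ice, and spin again. Food particles can hold much of the enzyme.
6. Assay both extracts at the region's pH with matching blanks.
7. Multiply µmol of sugar released per minute by extract volume over assayed volume, then divide by pooled body mass. Add the two extracts, then add the hindgut compartments.

Compare midgut contents with hindgut contents within each replicate, and list walls and individual compartments separately. Contents plus wall should roughly match your intact controls, and a shortfall suggests handling losses.

Evidence that the ranking can reverse is thin and may not apply to crane flies, so calculate contents / (contents + wall) for each region. Similar shares would support your original ranking. Either way, describe the result as capacity, because actual digestion also depends on how long the leaves stay.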